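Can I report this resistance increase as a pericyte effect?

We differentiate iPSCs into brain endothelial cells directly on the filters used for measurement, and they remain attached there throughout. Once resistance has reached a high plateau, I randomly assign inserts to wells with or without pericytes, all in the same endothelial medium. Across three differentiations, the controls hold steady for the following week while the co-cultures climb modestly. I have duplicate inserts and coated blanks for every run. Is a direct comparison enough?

Yes, compare the groups directly and report the increase with its uncertainty.

The time to distrust such a result is when iPSC-derived brain endothelial cells have just been dissociated and replated without ROCK inhibitor. That can leave the control at around half its potential resistance, and pericytes then appear to induce a barrier simply by helping it recover. The remedy there is 10 µM Y-27632 for the first 24 hours. Your endothelial cells developed on their filters and were never lifted, so they have no replating injury to recover from. Their steady plateau fits that reading, and there is no reason to add the drug.

Convert each measurement using TEER = (insert resistance − blank resistance) × membrane area. Take the mean of each duplicate pair, and treat the three differentiations as your paired replicates. Show the actual peak values alongside curves expressed relative to each run's control peak. With only three runs, plot every difference and expect a fairly wide confidence interval. If the gain holds up, conclude that pericytes increased paracellular tightness in your model.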